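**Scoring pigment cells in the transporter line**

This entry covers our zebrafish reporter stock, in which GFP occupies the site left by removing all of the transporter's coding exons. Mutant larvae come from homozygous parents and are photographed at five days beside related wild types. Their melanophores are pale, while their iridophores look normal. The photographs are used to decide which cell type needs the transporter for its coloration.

1. Treat these larvae as nulls. Insertions that retain coding exons can spare cells through splicing around the cassette, but neither these fish nor their mothers have those exons. No additional allele is needed.
2. Measure melanophore darkness and iridophore reflectance blind, under fixed lighting, because expectation and illumination affect scores.
3. Compare averages per larva across several clutches, because cells within a fish are not independent.
4. Report a selective requirement at five days if melanophores differ and the iridophore confidence interval excludes a meaningful change, since residual transporter cannot explain the sparing.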